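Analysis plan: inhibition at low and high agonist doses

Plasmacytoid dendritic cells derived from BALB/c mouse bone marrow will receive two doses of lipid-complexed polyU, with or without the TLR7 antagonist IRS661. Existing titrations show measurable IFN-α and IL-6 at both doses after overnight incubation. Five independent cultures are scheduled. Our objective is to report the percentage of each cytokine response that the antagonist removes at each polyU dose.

The usual first choice would be the conventional 15-nucleotide control, accepted once it leaves polyU-stimulated IFN-α unchanged. That check is insufficient. At 1 µM, this oligo can pass it while augmenting stimulated IL-6 and inducing both cytokines without agonist. The elevated reference then makes IRS661 look too effective.

Our control will instead be a fully phosphorothioated rearrangement of IRS661's 20 bases that removes the 5′ inhibitory motif and avoids CpGs and guanine runs. The supporting evidence is thin and the mechanism of stimulation is unknown, so this scramble must qualify in our assay.

Each culture will receive vehicle, 1 µM scramble or 1 µM antagonist in combination with medium, lipid alone or either polyU dose. Both cytokines will be quantified in every well. Qualification requires baseline output without polyU and scramble-to-vehicle ratios close to one with it, with uncertainty much smaller than the anticipated inhibition. A stimulatory scramble will be replaced, and an inhibitory one will be titrated down alongside IRS661. Any increase in oligo dose will require requalification.

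Percentage inhibition will be 100 × [1 − (antagonist − baseline) / (vehicle − baseline)], where baseline is unstimulated vehicle. We will recalculate against the scramble and treat disagreement as a sign of control activity.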